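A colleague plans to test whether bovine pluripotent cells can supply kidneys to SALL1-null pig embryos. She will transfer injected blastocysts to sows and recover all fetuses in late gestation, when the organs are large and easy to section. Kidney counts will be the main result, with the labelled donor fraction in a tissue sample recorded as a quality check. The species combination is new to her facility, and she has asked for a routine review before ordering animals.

Fetuses recovered late represent only those mixtures of donor and host cells that can sustain development, and these need not include the mixtures that make an organ. In Osr1-null mice, rat cells produce kidneys only above approximately 30–40% of the tail, but heavily chimeric embryos are not viable beyond E14.5. Successful complementation can thus vanish before anyone looks.

If heart defects are what kills those embryos, the hearts of her chimeras would also be worth inspecting. Neither the rodent percentage nor the rodent dates can set a schedule for pigs, however, and her embryos may suffer no such loss. The plan needs a direct check.

She should recover a few litters shortly after the permanent kidney becomes recognisable in normal pig embryos, and one or two at a later stage. For every embryo she should record viability, host genotype and kidney number, and she should count resorption sites. Injected embryos with intact SALL1 should be included to show whether chimerism itself disturbs kidney formation.

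Donor fraction should become a main measurement. She should obtain it by flow cytometry, using the control chimeras to choose a tissue that reflects bovine contribution to the kidney. She should then plot kidney number against it for each genotype and stage, and confirm the origin of any rescued organ by species-specific RT-qPCR.

Rescued nulls at both stages would support collection as late as the second one. Rescues confined to the early litters would call for early collection, with explant culture worth trying for further differentiation. A set of weak chimeras without kidneys would leave the ability of bovine cells unresolved.

I recommend ordering animals for this staged pilot now and holding the late-gestation cohort until rescued nulls are shown to reach that age.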